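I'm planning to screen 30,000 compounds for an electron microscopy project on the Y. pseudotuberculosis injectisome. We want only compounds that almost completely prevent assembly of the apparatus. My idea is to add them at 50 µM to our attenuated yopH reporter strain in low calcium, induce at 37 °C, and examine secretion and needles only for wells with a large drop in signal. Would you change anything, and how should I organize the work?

Your design suits your goal. I would change it if you also wanted modest secretion inhibitors, since a loss of 30–50% can go unregistered by this reporter. That gap may arise because feedback to transcription needs a block of roughly 70% or more, or because it depends on the step affected. You are asking only for near-complete assembly blockers, which lower the signal under either explanation.

Here is how I would run it.

1. Pregrow the reporter strain at 26 °C in low calcium and distribute it evenly into plates.
2. Add compounds at 50 µM before warming, so that they are present while the apparatus is being built. Give every plate medium blanks, matched DMSO controls and a strong secretion inhibitor, such as 50 µM compound 4 (CAS 138323-28-1).
3. Shift to 37 °C for a fixed period that separates those controls well. Read the reporter and culture density.
4. Subtract blanks, divide signal by density, and normalize to DMSO on the same plate. Select large decreases that lie well outside replicate noise.
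5. Repeat the hits from fresh stocks in a dilution series. Reject any that harm growth or interfere with the reporter itself.
6. Run supernatant gels on the survivors, looking for nearly complete loss of several secreted proteins.
7. Check that apparatus proteins are still made, then look for assembled structures by microscopy. A transcription inhibitor also gives a dim well, so the reporter alone cannot identify an assembly defect.

Spinning and transferring all 30,000 cultures would add work to recover compounds you do not intend to pursue. Go ahead with the reporter screen and reserve the secretion measurements for its hits.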